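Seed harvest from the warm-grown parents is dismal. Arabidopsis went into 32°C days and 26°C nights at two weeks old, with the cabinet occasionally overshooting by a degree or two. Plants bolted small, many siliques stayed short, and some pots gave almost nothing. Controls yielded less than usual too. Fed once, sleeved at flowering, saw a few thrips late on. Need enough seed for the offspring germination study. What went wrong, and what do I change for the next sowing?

Heat sterility is much the likeliest cause. Arabidopsis pollen and fertilisation suffer at 32°C, giving short, empty siliques, and early heat also makes plants bolt small. The weaker controls suggest a second problem, probably underfeeding, with thrips or humid sleeves contributing.

For the next sowing, I'd make these changes.

1. Use 27 to 28°C days and about 22 to 24°C nights, checked with a logger at flower height.
2. Build bigger rosettes first, with four weeks at 20 to 22°C in short days, then switch to long days and start the treatment.
3. Feed weekly until siliques yellow, and never let flowering plants dry out.
4. Clean the cabinet, and put in sticky traps and predatory mites from sowing.
5. Use ventilated sleeves, fitted as late as practical.
6. Grow at least twice as many warm parents, alongside fresh controls.

If you still have flowers, inspect them with a lens. Anthers shedding little pollen point to heat, while silvery scars and black specks indicate thrips, especially on controls.

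If 32°C is essential, let plants set seed at 22°C, mark the newly formed siliques, and then apply heat during seed filling. That tests a narrower parental effect, so pilot it first.

Harvest each parent separately and store all seed identically for the same period, since after-ripening changes germination.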